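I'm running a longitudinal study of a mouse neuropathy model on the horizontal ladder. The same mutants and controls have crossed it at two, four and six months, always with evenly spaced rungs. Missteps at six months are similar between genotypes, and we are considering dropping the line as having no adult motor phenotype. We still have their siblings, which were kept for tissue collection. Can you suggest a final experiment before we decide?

Matching scores can arise either because mutants are unimpaired or because repeated crossings taught them to compensate. Identical schedules cannot separate these explanations, since genotypes may benefit differently from practice. Put the untested siblings on the ladder at six months. Also give your regulars unfamiliar, irregular rung spacing, alongside the usual pattern that week. A deficit only in the siblings or on new spacing suggests compensation, while normal results support your conclusion. The evidence is modest and comes from rotarods. Pending these checks, describe your null as applying to ladder-experienced mice.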